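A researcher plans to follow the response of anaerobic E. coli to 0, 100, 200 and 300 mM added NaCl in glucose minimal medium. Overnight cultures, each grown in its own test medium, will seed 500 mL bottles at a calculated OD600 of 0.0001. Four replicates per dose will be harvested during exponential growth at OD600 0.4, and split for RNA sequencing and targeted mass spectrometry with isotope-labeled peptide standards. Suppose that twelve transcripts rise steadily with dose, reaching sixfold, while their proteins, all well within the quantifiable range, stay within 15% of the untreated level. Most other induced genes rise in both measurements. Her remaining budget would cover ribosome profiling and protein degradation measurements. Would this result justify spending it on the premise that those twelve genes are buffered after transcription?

My first concern is whether the proteins have simply not caught up with their transcripts. Growth from OD600 0.0001 to 0.4 is 4,000-fold, about twelve doublings, following an overnight in the same medium. Inherited protein is negligible, and even a completely stable protein gets about 97% of the way to its new level in five doublings. Lag cannot plausibly explain this.

Could growth rate or normalization do it? Salt should, if anything, slow dilution, which would raise protein at a given synthesis rate. A general fall in translation or a scaling error would also affect the other induced genes, yet most rise in both measurements. Compression is unlikely with labeled standards and proteins well within range, and four replicates across a graded response make noise a poor explanation for a gap of at least 6/1.15, or about fivefold.

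Peptide standards do not correct for protein lost before digestion. However, a constant loss cancels in the ratios. Export or poor extraction would have to remove an additional 80% or so at the top dose, and closely match induction at each lower dose, for twelve proteins. Nothing here suggests that. The extra RNA could be a poorly translated form, but ribosome profiling would help reveal exactly that.

Would her measurements resolve the remaining explanations? If translation accounts for the gap, footprints per transcript should fall about fivefold relative to other genes, which is readily detectable. If degradation does, assuming an unchanged 90-minute doubling time and initially stable proteins, half-lives would need to fall to around 20 minutes, also readily measurable. An even split would still give more than twofold in each.

I am confident that this result would justify the premise, although the mechanism remains open. She should spend the budget on the ribosome profiling and degradation measurements as planned.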